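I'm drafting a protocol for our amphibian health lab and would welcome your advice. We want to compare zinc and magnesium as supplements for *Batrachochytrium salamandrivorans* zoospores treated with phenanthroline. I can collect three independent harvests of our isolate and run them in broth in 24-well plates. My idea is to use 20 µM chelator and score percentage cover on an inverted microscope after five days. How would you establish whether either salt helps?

I would carry the plates on into plain medium before deciding. With your species and dose, both salts look ineffective throughout the five days of treatment. Four days after the chelator is removed, cultures that had either one have partly recovered and are ahead of unsupplemented cultures. Your proposed endpoint would miss that difference.

For each harvest, lay out wells with solvent only, each metal only, chelator only, and chelator with each metal. Supply 100 µM ZnCl₂ or 20 mM MgCl₂ from the beginning. Resist adding extra zinc, which precipitates or harms growth, and don't rely on calcium as a stand-in.

Use phenanthroline at 4 and 100 µM as well as 20 µM. After five days at 4 µM, expect spores to recover by themselves. After 100 µM, expect no recovery by day 9 regardless of metal. The benefit at 20 µM is known from just one strain, so the bracket lets you check where your isolate falls.

Photograph on day 5. Then, even where nothing has grown, replace the liquid with 1 mL of plain medium, treating every well alike. Photograph again to make sure you haven't removed the spores. On day 9, use the same microscope settings and inspect the new cover to confirm that it is developing sporangia and not precipitated salt.

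Test each combination against its chelator-only partner on both days. You can use a beta mixed model on the proportion covered, accounting for harvest and correcting for multiple comparisons. A positive result won't establish a metalloprotease target, or tell you whether the metal preserved spores or simply accelerated their regrowth.

If the paired groups come back equally, repeat with more chelator. If neither comes back, repeat with less. Should they still not separate, report no detectable benefit under those conditions. If a salt wins only at the later reading, report that it improves recovery and write the recovery phase into your protocol.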